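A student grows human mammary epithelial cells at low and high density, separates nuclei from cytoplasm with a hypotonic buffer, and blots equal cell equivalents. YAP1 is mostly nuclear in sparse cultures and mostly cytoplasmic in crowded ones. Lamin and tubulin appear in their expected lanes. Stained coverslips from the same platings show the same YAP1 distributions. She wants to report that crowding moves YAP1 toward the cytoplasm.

Keep the ordinary fractionation and report the shift. The justification follows from how the bands arise.

Suppose a cell holds N units of nuclear YAP1 and C units of cytoplasmic YAP1. If a proportion L leaks from nuclei into the cytoplasmic extract, the measured nuclear share is (1 − L)N/(N + C). Cells fixed intact skip that extraction, so their staining reflects the original distribution.

A large L would therefore give bright nuclei under the microscope but a mostly soluble signal on the blot. Labs differ in whether they see this, for unknown reasons, so always check matched immunofluorescence. Her coverslips agree with her blots at both densities, which supports the shift.

Agreement does not establish that L is zero or that YAP1 is bound to chromatin. Had visibly nuclear YAP1 blotted as soluble, or were she measuring chromatin association through harsh washes, she would first treat intact cells with the cleavable crosslinker DSP, at 1 mM for 30 minutes. Neither condition applies, so she can quantify nuclear/(nuclear + cytoplasmic) signal across replicates as usual.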